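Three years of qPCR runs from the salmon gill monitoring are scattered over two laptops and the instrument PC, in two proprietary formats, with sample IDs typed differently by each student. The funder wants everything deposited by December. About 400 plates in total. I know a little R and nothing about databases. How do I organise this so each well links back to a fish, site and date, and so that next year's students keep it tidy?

I'd use a few linked CSV tables and an R script, since 400 plates doesn't need a database. First copy everything into one backed-up, read-only folder. Ask the funder which repository they expect; Zenodo is a good default.

Export each run as CSV from its original software, including raw fluorescence, and as RDML if offered. Then build these tables:

- Fish has one row per animal, with fish ID, site code and date (YYYY-MM-DD).
- Sites holds codes, names and coordinates.
- Samples links each extract to its fish.
- Runs holds run ID, source filename, assay, operator and threshold.
- Wells holds run ID, position, sample ID, target, control type and Cq.
- Aliases maps each run ID and typed name to the correct sample ID.

Fix names only through the alias table. In dplyr, left_join connects everything and anti_join lists unmatched wells. Try ten plates spanning both formats and all students first, and send ambiguous IDs to former students now, as replies will be your slowest step. Flag any you can't resolve.

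Deposit the raw files, tables, script and a README explaining columns and non-detects.

For next year, issue preprinted ID labels and an importable plate template, and have students run the checking script after every plate. If several people need to enter data simultaneously, use a shared sheet with dropdowns.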